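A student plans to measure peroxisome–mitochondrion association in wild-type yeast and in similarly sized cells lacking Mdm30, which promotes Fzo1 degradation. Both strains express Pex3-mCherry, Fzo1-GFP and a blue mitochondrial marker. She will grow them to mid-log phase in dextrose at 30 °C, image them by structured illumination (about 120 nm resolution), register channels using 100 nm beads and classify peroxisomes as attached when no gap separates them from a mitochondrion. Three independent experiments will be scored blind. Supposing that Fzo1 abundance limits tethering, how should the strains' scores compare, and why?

Structured illumination cannot resolve a tether, so the no-gap score counts peroxisomes lying within roughly 120 nm of a mitochondrion. It therefore includes both tethered organelles and some that are merely close, because a yeast cell is crowded and the cytoskeleton positions both.

Could that background create a difference between strains? It would have to be substantially greater in the mutant. These cells are similar in size and grown identically, and there is no particular reason to expect Mdm30 loss to make the cytoskeleton steer peroxisomes towards mitochondria. Mutant mitochondria tend to aggregate, but that should, if anything, leave less surface for chance encounters. Incidental proximity should thus raise both scores without favouring the mutant.

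The cells lacking Mdm30 should show a higher percentage of attached peroxisomes. Slower degradation lets Fzo1 accumulate, and if its abundance limits tethering, more contacts will form or each will last longer. Either way, more peroxisomes will be touching a mitochondrion at the moment of imaging.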